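A microscopist studying cellular recycling naturally assumes that the fluorescent spots accumulating under a degradation blocker are all recycling vesicles. But leave the drug on long enough and counts can shift in cells that cannot make those vesicles, possibly because other processes are upset. Any surplus inflates the estimate.

Now take a labelled antibody fragment carrying a cell-penetrating peptide. Whatever excess unlabelled fragment displaces is called receptor binding. Yet some signal can be displaced from nominally receptor-free cells, perhaps from nonspecific contacts. Each blocker, you see, does something where its target is missing.

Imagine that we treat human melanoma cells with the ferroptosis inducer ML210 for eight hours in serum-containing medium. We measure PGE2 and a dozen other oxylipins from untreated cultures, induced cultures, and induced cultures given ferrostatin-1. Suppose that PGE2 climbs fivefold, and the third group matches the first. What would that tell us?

Once again we're defining a process by what a drug takes away, so losses from elsewhere get included. Which cells lack the target here? The healthy ones. And in healthy mouse fibroblasts, ferrostatin-1 can lower prostaglandin release, possibly by mopping up peroxides needed for synthesis. We should suspect it in melanoma too. Multiply by five, divide by five for an unrelated reason, and you have a convincing false rescue.

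Matching the untreated group thus doesn't prove ferroptosis dependence. Give some cells ferrostatin-1 alone, and ask whether ML210 still raises PGE2 above that baseline. If the rise clearly collapses, you have rescue. If it remains fivefold, dependence is unresolved. And incubate medium with no cells, because dying cultures leave uneaten the oxylipins that living ones consume. To claim release, you must beat both that medium and the untreated culture.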